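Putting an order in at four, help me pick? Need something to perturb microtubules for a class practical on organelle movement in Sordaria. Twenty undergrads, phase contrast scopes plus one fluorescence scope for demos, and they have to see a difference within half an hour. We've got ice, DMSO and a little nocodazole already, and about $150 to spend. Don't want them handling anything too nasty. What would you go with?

I'd order benomyl, which is cheap and generally works well on filamentous ascomycetes. A small bottle should fit your budget and last for years. It is a reproductive and mutagenic hazard, as nocodazole may be, so prepare it yourself in a hood and give gloved students only small volumes of working solution.

1. Make a 10 mg/mL stock in DMSO and freeze aliquots. Dilute into liquid medium just before class, starting at 10 µg/mL, with 0.1% DMSO as the control.
2. Grow Sordaria overnight on thin agar or agar-coated slides, and use the colony edge.
3. Have students watch the same hyphae before treatment and 10 to 30 minutes afterwards, scoring moving particles and tip extension. Bulk cytoplasmic flow can continue without microtubules, so slowed or distorted tip growth may be the clearer result.
4. Rehearse once with 2, 10 and 20 µg/mL, and record a backup video. Test your nocodazole alongside at about 10, 50 and 105 µg/mL (350 µM), from a 10 mg/mL stock with matched DMSO controls. Microtubule bundles in the related Podospora can need that top dose to clear quickly, but this may not hold in Sordaria, so check what works within your half hour.

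Carbendazim is a good substitute if it ships sooner, although it is harder to dissolve and has similar hazards. Ice gives a drug-free, reversible comparison, but cold slows everything and slides rewarm quickly. Skip colchicine, which is very toxic and works poorly on fungi.

If there's money left, rhodamine 123 would let you demonstrate mitochondrial movement on the fluorescence scope.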